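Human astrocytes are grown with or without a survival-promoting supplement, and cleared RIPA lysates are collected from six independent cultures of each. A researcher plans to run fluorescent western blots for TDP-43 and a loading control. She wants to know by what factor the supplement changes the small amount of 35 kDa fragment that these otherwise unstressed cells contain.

The reading at 35 kDa is S = kF + B, where F is fragment abundance, k is the antibody's response to the fragment, and B is local background. With equal loading, the fold change is therefore

R = (S − B)treated / (S − B)control.

The factor k cancels, but the ratio is meaningful only while kF clearly exceeds background noise. If k is too small, both terms are noise, and even a halving goes unseen. Longer exposure scales up B as well.

Neither a bright 43 kDa band nor an overlapping immunogen guarantees an adequate k. Proteintech 10782-2-AP offers both and can still miss the basal fragment. She should therefore begin with Abcam ab57105, at 1:1,000 overnight at 4°C on PVDF. Support for this choice is limited and varies between laboratories, so she should test both on control lysate, requiring a band that would survive losing over half its signal.

The model also requires unsaturated bands and no spill from 43 kDa. To correct for loading, she divides each background-subtracted fragment signal by its loading control and, separately, by full-length signal before calculating R. Agreement supports a real change in soluble fragment.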